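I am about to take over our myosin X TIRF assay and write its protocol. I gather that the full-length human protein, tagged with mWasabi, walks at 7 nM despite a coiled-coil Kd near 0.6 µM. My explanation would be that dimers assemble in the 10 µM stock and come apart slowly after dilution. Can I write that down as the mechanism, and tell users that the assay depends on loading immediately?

No, both statements go too far. I can say firmly that this protein, newly diluted from about 10 µM to 7 nM, runs on filaments and fascin bundles with neither cargo nor a zipper. Carried-over dimers are one candidate explanation, but the roughly 2% expected at equilibrium might be the walkers instead. Immediate loading works, which does not show that it is essential.

I will write the procedure as it stands. Users should dilute just before loading into motility buffer with 0.5 µM calmodulin, 50 mM KCl and 1 mM ATP at pH 7.0, then image at 30 °C.

To test timing, I will set a fresh dilution against one aged 30–60 minutes. Both get BSA and low-binding tubes, so that loss to the walls is less likely to mimic dissociation. I will score runs per micrometre of actin per minute in unbleached fields. A drop would show that delay matters, without proving why.

I am keeping the full-length motor and fresh dilution, and describing carry-over as a possibility.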